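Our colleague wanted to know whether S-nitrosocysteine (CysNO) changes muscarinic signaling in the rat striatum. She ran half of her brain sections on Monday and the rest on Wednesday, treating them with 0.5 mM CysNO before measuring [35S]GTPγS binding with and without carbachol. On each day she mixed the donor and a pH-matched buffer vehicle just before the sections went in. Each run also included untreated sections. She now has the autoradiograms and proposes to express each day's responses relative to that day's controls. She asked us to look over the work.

Her comparison is sound, and she should go ahead.

A two-day gap deserves a look because CysNO decays quickly. Stock left that long in light and air can nearly abolish receptor-stimulated binding in brain sections, even though fresh donor enhances muscarinic responses. The evidence is qualitative and limited to that donor and condition, but it means that an old stock needs testing as a separate treatment before anyone calls it inert. Here, Wednesday's sections received Wednesday's donor, and the vehicle never contained any. No aged stock reached the tissue, so there is nothing of that kind to test.

She can finish the work in the usual way.

1. For any further run, she should mix equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in the dark, she should neutralize with 1.5 volumes of 100 mM NaOH, check the concentration near 335 nm and use it immediately.
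2. Treatment should last an hour during GDP loading, protected from light, with 1 mM EDTA and no dithiothreitol.
3. She should calculate percent of control as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Each treatment needs its own basal value, because fresh donor can raise it. The vehicle should come out near 100%.
4. Before proposing a mechanism, she should add 1 mM dithiothreitol or reduced glutathione during radioligand labeling and see whether the effect disappears.
5. She should also repeat the treatment with fresh S-nitrosoglutathione and compare it with nitroprusside and 8-bromo-cGMP.

Her existing images can show whether fresh CysNO changes the response. If the follow-up shows a reversible effect confined to S-nitrosothiols, she can say that it supports S-nitrosylation, although S-thiolation would remain possible.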